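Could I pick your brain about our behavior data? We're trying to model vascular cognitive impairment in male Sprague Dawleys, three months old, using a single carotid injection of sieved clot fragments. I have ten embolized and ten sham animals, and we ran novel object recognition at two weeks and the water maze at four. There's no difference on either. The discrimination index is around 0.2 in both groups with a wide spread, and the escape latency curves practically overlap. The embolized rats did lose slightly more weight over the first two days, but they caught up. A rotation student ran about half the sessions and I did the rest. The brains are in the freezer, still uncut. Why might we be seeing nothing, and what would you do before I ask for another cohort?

My best bet is that the emboli left too little lasting damage, so I'd cut the brains before asking for more animals. Young rats can clear small clot fragments (about 10 to 40 µm) within a day, depending on the preparation, and compensate well for small, one-sided lesions. The brief weight loss is compatible with an insult but doesn't prove one.

Take coded, evenly spaced sections, about every 500 µm, from both groups, including hippocampus, thalamus, striatum and corpus callosum. Use H&E or Nissl for infarcts, GFAP and Iba1 for scars, and a myelin stain. Look for injury, since the clots will probably be gone. If the brains were frozen unfixed, cut them on a cryostat without thawing and fix on the slide.

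The results should separate three explanations:

- If lesions are scarce or present in only a few rats, the problem is dose, delivery or rapid clearance. Count and size the fragments leaving the catheter, tie off the pterygopalatine artery, and pilot two or three doses with three or four rats each, reading histology at one week. Mix in fluorescent microspheres as a lasting marker of delivery, keeping the dose low because they also block vessels. If they arrive but lesions stay scarce, try larger fragments.
- If lesions are consistent but spare memory circuits, your tasks may not depend on the damaged tissue. Plot burden against performance, and consider set shifting for frontostriatal damage.
- If relevant regions are damaged, the tests may be too insensitive. A sham index of 0.2 with wide scatter leaves little room to detect a deficit, and ten per group only reliably detects about 1.3 standard deviations. Object location and maze reversal are worth adding.

Meanwhile, check whether the shams scored above chance on object recognition and actually learned the maze. Rescore any videos blind, flag rats with under about 20 seconds of exploration, and examine path length and any probe data. Split the results by tester too, although that mainly adds noise unless tester and group were confounded.

I'd request a full cohort only once lesions are reproducible and shams perform reliably with one blinded tester. If clots remain inconsistent, microspheres give lasting, countable occlusions, while bilateral carotid occlusion better suits a hypoperfusion question.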